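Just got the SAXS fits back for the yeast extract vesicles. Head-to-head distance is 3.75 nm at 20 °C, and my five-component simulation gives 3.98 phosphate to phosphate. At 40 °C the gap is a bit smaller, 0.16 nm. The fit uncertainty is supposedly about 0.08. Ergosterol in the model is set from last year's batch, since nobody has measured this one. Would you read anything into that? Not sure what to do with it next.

I wouldn't read much into it yet. The 0.23 nm gap is about three times the quoted uncertainty, but you're comparing different quantities. SAXS head-to-head distance comes from electron density peaks and depends on the fitting model, so it can differ from phosphate spacing by 0.1 to 0.2 nm. The 0.08 probably doesn't include that.

First, calculate the X-ray form factor from your existing trajectories, using SIMtoEXP for example, and overlay it on the measured one at both temperatures. If the minima line up, the thickness agrees and you can move on. If the simulated minima sit at lower q, the model really is too thick, and I'd check these in order:

- The ergosterol content may be wrong. Too much would thicken the model, and extracts vary between batches. Measure this batch by GC-MS or HPLC with detection at 282 nm, alongside a phosphate assay to get the mole ratio. Use leftover vesicles if possible, since sterol doesn't always incorporate fully, then rebuild at that value.

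- The five components may be too long-chained or saturated. Compare their average chain length and saturated chain fraction with a fatty acid profile of the extract. Baker's yeast is rich in 16:1, so a model built mostly from 16:0 and 18:1 lipids would need some swapped in. Use species such as 16:1/18:1, since 16:0 at every sn-1 position forces at least 50% saturated chains. Dropping minor chains can also thicken a bilayer slightly, especially in the cold, because uniform chains pack better. That may not hold for yeast and is unlikely to explain the whole gap, so check against a run with more species before blaming it.

- The force field may order the chains too much in the cold. If the composition matches, simulate POPC with and without ergosterol against published scattering data. A similar offset there would justify reporting it as a model limitation or trying another force field.

I wouldn't interpret the smaller gap at 40 °C, because a change of 0.07 nm is within your uncertainty. Just confirm that the area per lipid has stopped drifting at 20 °C, where equilibration is slower.

If you can't get the sterol measured, run the model at 5 and 10 mol% less ergosterol to see whether a plausible batch difference could close the gap.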